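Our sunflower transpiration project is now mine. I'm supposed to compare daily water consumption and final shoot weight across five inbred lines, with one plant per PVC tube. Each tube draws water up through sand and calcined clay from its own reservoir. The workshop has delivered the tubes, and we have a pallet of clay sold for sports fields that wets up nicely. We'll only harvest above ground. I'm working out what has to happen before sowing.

First, I'll sleeve every tube, including the border ones, with polyethylene left open at the base for wicking. Sleeves do more than ease root removal: without them, soybean in this setup can develop shallow roots and stunted shoots. I don't know why, or whether sunflower does likewise. Only a replicated comparison of shoot weight and rooting depth, with and without sleeves, would persuade me to drop them.

That pallet needs vetting too. Clay that wets nicely can still leave plants necrotic or dying, so I'll take some sunflowers through to maturity in our mix beforehand.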